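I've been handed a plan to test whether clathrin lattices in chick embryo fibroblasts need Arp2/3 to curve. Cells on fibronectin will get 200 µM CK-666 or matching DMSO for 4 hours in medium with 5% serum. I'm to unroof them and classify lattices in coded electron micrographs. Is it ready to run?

Scoring bias is the obvious worry, but the coding covers that. What bothers me is that we equate hindering a protein with removing it. Leftover function can sustain undemanding processes and hide a real requirement. A mouse gene trap, an insertion meant to disable a gene, can spare retinal cells that outright deletion affects, probably because some function survives.

If our drug spares branched actin, I could wrongly report that curvature needs none. In mammalian cells, abundant branches do survive CK-666 in 2–10% serum. I can only suspect that of chick cells, so I need to look.

I'll revise the plan to about 18 hours in 0.1% serum, provided the cells stay attached, then 4 hours of 200 µM drug in 0.1%. The DMSO group must be starved too, as that alone may enlarge flat lattices. Before classifying shapes, I'll score branched networks in the same micrographs. Controls should have them, and most treated lattices shouldn't.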